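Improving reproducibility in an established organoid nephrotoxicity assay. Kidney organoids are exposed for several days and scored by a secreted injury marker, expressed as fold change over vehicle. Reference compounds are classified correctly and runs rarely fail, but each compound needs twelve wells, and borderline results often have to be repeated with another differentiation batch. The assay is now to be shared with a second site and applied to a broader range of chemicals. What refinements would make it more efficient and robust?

The best first investment is reducing variation in the amount of tubule per well, a likely reason for needing twelve replicates. Use existing runs to separate well, plate and batch variation, since extra wells cannot compensate for batch differences.

Measure each well's marker release over a fixed interval before dosing, and express the response relative to that baseline and then to vehicle. Standardise starting cell number, organoid size and age at dosing, and exclude outliers by preset criteria before treatment. Resampling the improved data will show whether four to six wells preserve the classifications.

For batch variation, bank a large lot of cells or cryopreserved progenitors, and qualify each differentiation by proximal tubule content and a reference concentration response. Scaling results to an on-plate positive control also helps. Spread wells across five or six concentrations and estimate a benchmark concentration, with a predefined equivocal zone that triggers a second batch.

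Broader chemistry needs a second endpoint, such as ATP, because rapid killing or inhibited protein synthesis can suppress a secreted marker. Reference compounds validate the marker only for their own types of injury, so require both endpoints to be unchanged before calling a new chemical negative. Check solubility, losses to plastic and assay interference, and confirm relevant transporter activity, since weak organic anion uptake can produce false negatives.

For transfer, share one protocol, reagent lots and analysis script. Exchange frozen supernatants first to isolate measurement differences, then test about ten blinded compounds across three batches at each site.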